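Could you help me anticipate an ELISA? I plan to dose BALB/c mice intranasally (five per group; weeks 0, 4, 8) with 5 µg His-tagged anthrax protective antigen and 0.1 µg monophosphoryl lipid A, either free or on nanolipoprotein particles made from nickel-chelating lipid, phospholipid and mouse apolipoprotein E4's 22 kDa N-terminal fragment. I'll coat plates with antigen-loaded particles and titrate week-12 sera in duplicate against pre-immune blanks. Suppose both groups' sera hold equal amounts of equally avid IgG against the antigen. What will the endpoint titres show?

Let's start with what makes a well turn colour: mouse IgG bound to anything on the plate. We are coating with protective antigen, its His tag, lipids and apolipoprotein, and only one group has been dosed with all of those. Pre-immune blanks cannot subtract antibodies induced by dosing, so we should ask whether the particle group could gain extra signal from its carrier.

Imagine removing all the antigen-specific IgG. What would still bind? The main candidate is antibody against the scaffold. But we are using a fragment of mouse apoE, an abundant circulating self protein, held on lipid much as it normally is. Attached foreign antigen can supply T-cell help, and truncation or engineered residues can create new epitopes, so some response is possible. Still, three doses with only 0.1 µg of adjuvant are unlikely to break tolerance strongly. Human apoE would be more worrying, and since E4 is a human isoform name, it is worth confirming the construct, but we'll take it as mouse. The phospholipid and nickel chelate should add little IgG, and both groups received the antigen's His tag.

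Now we size it. To shift an endpoint by one twofold dilution, carrier antibodies would have to contribute roughly as much signal as the antigen-specific ones. Protective antigen is a large, immunogenic foreign protein given three times. A weak anti-self response should be diluted away well before that signal disappears, and would matter mainly if the antigen response were barely detectable. A few wells coated with empty particles would confirm this.

So we expect essentially the same endpoint titres in both groups, within about one dilution step and ordinary mouse-to-mouse scatter. With equal amounts of equally avid IgG, the particle coating should report that equality fairly.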